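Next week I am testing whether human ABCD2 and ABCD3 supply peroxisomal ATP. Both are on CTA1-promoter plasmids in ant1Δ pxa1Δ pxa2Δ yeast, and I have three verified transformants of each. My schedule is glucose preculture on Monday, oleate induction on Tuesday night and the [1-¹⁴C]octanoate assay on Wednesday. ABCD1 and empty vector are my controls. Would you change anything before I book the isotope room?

Switch Tuesday's cultures, controls included, to 2% ethanol with neither oleate nor Tween 80. They will still oxidize enough octanoate for Wednesday's assay. Oleate generates oleoyl-CoA, which seems to compete with ATP for ABCD2 and ABCD3, so both could look inactive. Your ABCD1 control would give no warning, since it favours longer chains. Judge each rate against empty vector grown on ethanol. The mechanism rests on whole-cell evidence, so include a second set with oleate added, and look for a reduced gain there.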